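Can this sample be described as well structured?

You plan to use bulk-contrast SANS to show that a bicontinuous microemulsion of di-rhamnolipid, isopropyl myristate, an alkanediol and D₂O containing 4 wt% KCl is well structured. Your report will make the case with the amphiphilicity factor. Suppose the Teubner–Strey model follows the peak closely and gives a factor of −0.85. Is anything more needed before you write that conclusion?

The usual reading applies. Trouble with di-rhamnolipid arises when Porod roughness and interfacial area are taken as true film properties, since even good tail fits give low roughness and an area high for the domain size.

Your factor uses neither quantity. It comes from the peak shape, through the period d and correlation length ξ: fₐ = [1 − (2πξ/d)²]/[1 + (2πξ/d)²]. Values approaching −1 indicate strong local order, and −0.85 is typical of a well-structured microemulsion. Report the factor with d and ξ, and state your conclusion as planned.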